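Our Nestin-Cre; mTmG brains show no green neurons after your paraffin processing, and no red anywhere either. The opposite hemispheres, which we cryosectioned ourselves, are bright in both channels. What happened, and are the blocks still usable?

Almost certainly the processing destroyed the fluorescence, because alcohols, xylene and hot wax denature both GFP and tdTomato. Your cryosections show that the mice are fine, and the blocks should still be usable, since antibodies generally recognise the proteins afterwards.

Cut 5 µm sections, dewax, and retrieve in 10 mM citrate, pH 6, for 20 minutes at about 95°C. Block, then incubate overnight at 4°C with chicken or goat anti-GFP and a rabbit anti-RFP that recognises tdTomato. Choose antibodies validated for paraffin and start around 1:500. A far-red secondary for GFP avoids much of the autofluorescence.

Try a few slides first, with a no-primary control and ideally a Cre-negative brain, and compare them with your cryosections. Expect GFP in neurons and glia, with tdTomato mainly in vessels. Both labels are on membranes, so add NeuN if you need to pick out neuronal cell bodies from the neuropil.

If staining is weak, try Tris-EDTA retrieval at pH 9, then tyramide amplification or HRP polymer with DAB. For native fluorescence in future brains, stay with frozen or vibratome sections.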